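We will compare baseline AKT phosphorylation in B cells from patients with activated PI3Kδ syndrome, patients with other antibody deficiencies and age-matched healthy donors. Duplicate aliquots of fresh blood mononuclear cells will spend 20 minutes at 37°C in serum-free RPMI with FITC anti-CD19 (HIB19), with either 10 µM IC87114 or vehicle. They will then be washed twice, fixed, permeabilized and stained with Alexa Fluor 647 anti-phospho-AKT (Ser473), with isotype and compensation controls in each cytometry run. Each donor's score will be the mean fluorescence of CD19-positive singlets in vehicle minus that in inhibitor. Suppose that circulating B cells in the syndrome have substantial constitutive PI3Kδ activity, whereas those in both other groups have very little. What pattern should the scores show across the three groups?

Let's start with what the Alexa Fluor 647 channel sees: phospho-Ser473 AKT at the moment of fixation, plus nonspecific binding and autofluorescence. Subtracting each donor's inhibited aliquot cancels most of that background, along with phosphorylation driven by other routes. We are left with the signal that depends on PI3Kδ.

Could we be creating that signal ourselves? CD19 recruits PI3K, and we are binding an antibody to it on live cells at 37°C. Any resulting phosphorylation would be inhibitor-sensitive, so it would survive the subtraction. However, strong signalling through CD19 generally needs extensive clustering or co-ligation with the B-cell receptor, and we have a soluble labelling antibody with no secondary crosslinker. All three groups also receive it. To erase the contrast, it would have to drive control cells nearly as high as patient cells, which is unlikely. If the patients had no constitutive activity, we would expect similarly small scores everywhere, unless their cells were selectively hyperresponsive to this weak stimulus. Adding the CD19 stain after fixation in a few samples would check that, but we have little reason to expect it to dominate.

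Could the washes hide the signal? IC87114 is reversible, so phosphorylation could recover once we remove it, while the vehicle signal could decay during handling. Either would shrink the difference, but losing it would take almost complete convergence of the two aliquots. With prompt, cold washes and immediate fixation, we should lose only part of it.

So we expect clearly positive scores in activated PI3Kδ syndrome, because the inhibitor pulls elevated phospho-AKT down towards background. Healthy donors and patients with other antibody deficiencies should both score near zero and overlap with each other, with occasional slightly negative values from noise. We can reasonably read the higher scores as increased baseline PI3Kδ activity.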